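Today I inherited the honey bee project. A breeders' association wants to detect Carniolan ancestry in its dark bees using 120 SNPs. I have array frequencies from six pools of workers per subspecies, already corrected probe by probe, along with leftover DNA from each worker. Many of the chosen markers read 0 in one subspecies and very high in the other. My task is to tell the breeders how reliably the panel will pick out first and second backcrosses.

These numbers arise when DNA from many bees is mixed and the relative brightness of two allele signals is converted to a frequency. A rare allele may barely register, and estimates beyond the possible range get clipped to 0 or 1. Together with random error, that can make my subspecies look too distinct and backcrosses too easy to spot. A high calibration r² would not exclude this, and withheld pools would have the same fault.

My first job is therefore to measure it. I will individually genotype the workers from a few pools, preferably ones not used for probe calibration. Keeping the comparison population the same, I will calculate Fst from the pool estimates and from the genotypes, both across the genome and for my 120 SNPs. The differences are my inflation.

Next I will replace every 0 with ε and every 1 with 1 − ε. I can start with ε = 0.025 and refine it from the real frequencies of alleles the pools missed.

Then, for each resulting frequency f, I will sample from Beta(kf, k(1 − f)) with k = 200, accepting the first value that is nearer than f to the other subspecies' frequency. Accepting draws in either direction would just add noise. Both subspecies were pooled, so both get this treatment.

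I want panel Fst to drop by at least the inflation I measured. If it does not, I will reduce k and redraw. Only then will I generate and classify the backcrosses.

Picking the best markers creates its own optimism, so I will also rerun everything with bee populations that were not involved in choosing them.

I must tell the breeders that these frequencies are deliberately cautious and are not unbiased estimates. The approach has been checked only on simulated hybrids, so bees of known pedigree would be a useful test.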